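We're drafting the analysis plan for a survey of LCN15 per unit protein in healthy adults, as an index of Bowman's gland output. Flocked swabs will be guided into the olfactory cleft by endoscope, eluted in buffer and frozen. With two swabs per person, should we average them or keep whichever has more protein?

Keeping the fuller swab treats quantity as evidence of source. Where the wanted tissue forms islands within another secreting surface, extra material may simply be extra background.

Your swabs may gather mainly respiratory mucus, as cleft sponges probably do. Choosing by yield could then favour the less olfactory sample, and averaging would still understate the glands' contribution.

Settle the method first. A small head-down lavage gives about tenfold more LCN15 per unit protein than a precisely placed sponge, but that evidence is slim, and swabs need their own check. In a few volunteers, swab one side. On the other, instil 1 mL of 37°C saline while they kneel with forehead on the floor, and collect it as they stand a minute later. Divide each LCN15-to-protein ratio by that from a respiratory nostril sponge. Take the more enriched method forward, and average its replicates without ranking them by yield.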